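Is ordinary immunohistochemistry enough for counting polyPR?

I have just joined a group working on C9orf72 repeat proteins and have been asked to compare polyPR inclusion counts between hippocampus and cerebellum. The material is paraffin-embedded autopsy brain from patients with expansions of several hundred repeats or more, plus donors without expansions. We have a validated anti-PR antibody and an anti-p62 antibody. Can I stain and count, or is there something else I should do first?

Best answer: Most people would start with antigen retrieval and anti-PR staining, and that is the right choice here.

The setting that calls for extra groundwork is a knock-in mouse making long polyPR from an endogenous promoter. There the protein does not appear to form inclusions, and antibodies against both its tag and its repeat can miss it on sections. Expression then has to be shown through transcripts and an immunoassay on denatured lysate. Your donors also carry long repeats, but you are counting patient inclusions, which can be stained.

Follow the validated protocol and include a known positive section and a non-carrier in every batch. Stain adjacent sections for p62 to see the overall inclusion pathology, remembering that it labels other repeat proteins too. Count on coded slides, divide by the number of neurons or the area examined, and compare regions within each donor. PolyPR inclusions are rare, so scan generously. Describe your result as inclusion frequency, since it does not measure total polyPR.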